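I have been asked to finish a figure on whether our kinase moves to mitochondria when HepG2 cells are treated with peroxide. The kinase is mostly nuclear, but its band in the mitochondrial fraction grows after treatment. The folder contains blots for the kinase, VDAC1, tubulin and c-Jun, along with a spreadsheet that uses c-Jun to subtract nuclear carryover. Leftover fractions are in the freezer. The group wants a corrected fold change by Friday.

I need a histone H3 blot of the treated and untreated fractions before I calculate anything. The spreadsheet assumes that all c-Jun in the mitochondrial lane came from nuclei, yet HepG2 mitochondria carry their own c-Jun, and Jun-D too. The subtraction could erase a real change or create a false one. I cannot rescue it with a baseline, because the mitochondrial share is unknown.

I will load 18 µg per lane, keep the dye front on the gel, and use a 0.2 µm membrane to retain H3. The nuclear lanes must be strongly positive before I trust any blank.

If a long exposure shows hardly any mitochondrial H3 in either condition, and VDAC1 is enriched with little tubulin, I will drop the correction and divide the treated kinase-to-VDAC1 ratio by the untreated one. If H3 is plain, nuclear carryover could explain the kinase band, and I must refractionate more gently.

Even a pass leaves endoplasmic reticulum untested. To claim mitochondrial residence, I will want independent evidence, such as immunogold counts against a secondary-only control.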